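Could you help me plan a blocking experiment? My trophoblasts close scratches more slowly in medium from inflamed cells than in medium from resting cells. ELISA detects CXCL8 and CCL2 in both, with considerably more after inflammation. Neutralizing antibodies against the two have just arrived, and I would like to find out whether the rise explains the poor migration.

Most people would start with one saturating dose, but trophoblasts seem to need some CXCL8 and CCL2, so full blockade may itself slow them and conceal a rescue. Aim to neutralize just the surplus.

Run scratches with twofold antibody steps from 0.125 to 2 µg/mL, singly and together, in both media, with matched isotypes. Choose the lowest dose that returns closure to the resting-medium isotype level without slowing cells in resting medium. Support for this explanation is limited, so confirm that dose and those on either side with fresh batches.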